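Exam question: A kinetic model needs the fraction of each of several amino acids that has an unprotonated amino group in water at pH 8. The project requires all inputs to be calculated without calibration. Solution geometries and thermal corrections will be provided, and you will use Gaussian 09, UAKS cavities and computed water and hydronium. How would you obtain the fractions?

Model answer: Each fraction depends exponentially on an absolute energy gap between two states, both modelled as sitting within a hollow in the solvent. Real charge distributions have tails that reach past any such hollow. Unless the errors from those tails match in the two states, a remainder passes straight into the prediction.

The states here are a zwitterion and an anion, both with substantial tails. Solvent models differ in handling them, which is probably why the familiar IEF-PCM can overshoot pKa by about two units with these cavities. That would understate the reactive amine roughly a hundredfold.

I would therefore use D-PCM with explicit escaped-charge compensation and a moderate basis. Its root-mean-square error is about 0.5–1 unit smaller, though only with the compensation included. The route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, for every species. For proton transfer to water at 298 K and 1 M, pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol. The fraction is then 1/(1 + 10^(pKa − 8)), which I would report as a range, allowing nearly two units of remaining pKa error.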